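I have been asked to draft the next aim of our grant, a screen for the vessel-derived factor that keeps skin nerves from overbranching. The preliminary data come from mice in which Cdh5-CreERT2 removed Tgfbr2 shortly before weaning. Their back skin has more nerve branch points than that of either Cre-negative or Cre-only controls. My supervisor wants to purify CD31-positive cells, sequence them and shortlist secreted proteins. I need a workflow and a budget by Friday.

The screen assumes a vascular source that we have not established. Perineurial cells around skin nerves make VE-cadherin and are recombined by this driver, and losing a receptor there can change branching. Neither control addresses that, and CD31 purification would discard these cells.

I will budget first for a Krt19-CreERT deletion, which reaches perineurium but spares skin vessels. Matching overbranching would support the sheath, although sparse recombination makes a negative inconclusive. A vessel-only screen needs support from a driver verified to spare perineurium. Meanwhile, I will propose sorting on a Cre reporter and write "Cdh5-expressing cells."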